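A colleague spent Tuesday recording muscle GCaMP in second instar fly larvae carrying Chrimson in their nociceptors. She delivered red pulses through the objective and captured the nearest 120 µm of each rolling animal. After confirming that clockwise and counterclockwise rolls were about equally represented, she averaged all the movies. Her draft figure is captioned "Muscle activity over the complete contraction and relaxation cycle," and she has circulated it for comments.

The stimulus comes from the same side as the camera's view. Larvae roll toward nociceptive input, so about four rolls in five should show the facing muscles contracting into the C-bend. Relaxation then takes place beyond the imaged depth. Stronger activation of the nearer nociceptors is the likely reason, although that remains unproven.

Her average therefore probably describes contraction, blurred by a few relaxing views. The even split of directions offers no protection, because either direction can present either phase.

She should label each movie twice, once for direction and once for whether the facing muscles shorten or lengthen, and report those counts before exclusions. She should then average the two views separately and take onsets only from contracting views, requiring both brightening and shortening. A muscle that merges into the bend should not be scored as switching off.

To keep her caption, she needs enough relaxing views as well. She can collect about six rolls for each one or evoke rolling through the Goro command neurons, which can yield both.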